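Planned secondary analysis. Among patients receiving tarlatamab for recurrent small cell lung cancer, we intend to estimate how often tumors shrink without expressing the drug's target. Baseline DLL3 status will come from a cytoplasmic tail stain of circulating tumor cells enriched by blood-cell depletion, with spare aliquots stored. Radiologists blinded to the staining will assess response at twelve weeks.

A quick tally of stain-negative responders would claim "response without target" without having examined tarlatamab's extracellular binding site. Low tail scores usually precede progression, but responses do occur with numerous negative cells and valid controls.

For every cell-rich negative sample, regardless of outcome, we will stain stored aliquots in parallel with tail and validated extracellular antibodies, including positive and negative lines. Extracellular-only and double-negative cases will be tabulated separately, with the latter describing sampled cells only. Cases without this check will be coded "cytoplasmic epitope not detected" and will not count as target-free.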